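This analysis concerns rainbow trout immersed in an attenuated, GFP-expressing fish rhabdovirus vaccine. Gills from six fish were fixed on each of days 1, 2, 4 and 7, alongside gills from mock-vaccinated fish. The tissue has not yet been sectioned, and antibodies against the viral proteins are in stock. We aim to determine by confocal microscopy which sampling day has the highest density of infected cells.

The primary count will use nucleoprotein (N) staining, with GFP scored afterward. Requiring fluorescence could place the peak too early: with GFP rabies vaccine in fox tonsils, the markers initially match, but some N-rich cells lack GFP from day 2. This behaviour is only qualitatively described, so we will test whether gills share it.

Systematically sampled sections will be stained with anti-N, a far-red secondary and Hoechst. Foci will be located using N alone. Nucleated cells will qualify when cytoplasmic staining exceeds a cutoff derived from mock-vaccinated and secondary-only controls. Debris and phagosome-restricted staining will be flagged.

For each fish, we will tabulate double-positive, N-only and GFP-only cells, examining the last group for autofluorescence and incomplete antibody penetration. Density will be the first two groups summed and divided by all tissue volume examined, including negative fields.

We will also calculate f = N-only / all N-positive cells for each day. If f stays near zero, GFP is an adequate proxy here. If it rises, GFP undercounts late infection. The reported peak will describe antigen-positive cells, without implying virus production.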